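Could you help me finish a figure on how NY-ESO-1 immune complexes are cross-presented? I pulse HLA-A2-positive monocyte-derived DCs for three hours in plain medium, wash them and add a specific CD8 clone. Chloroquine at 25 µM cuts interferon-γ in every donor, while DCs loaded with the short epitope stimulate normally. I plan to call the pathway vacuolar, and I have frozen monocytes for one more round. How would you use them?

Spend them first on HLA-A2 staining. Your chloroquine exposure can itself reduce surface HLA-A2, and would do so across donors if it is a general drug effect. Plentiful short epitope probably saturates the clone regardless. Evidence for this loss is limited, so check your own cells.

1. Set up vehicle, chloroquine, 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor, from 30 minutes before the pulse until its end.
2. Duplicate everything with 100 ng/ml LPS added together with antigen, since TLR4 signaling can make presentation proteasome-dependent.
3. At washout, measure viability and HLA-A2. Divide background-subtracted fluorescence with drug by that with vehicle, within each donor and LPS condition.
4. Dilute the epitope until it stimulates as strongly as your complexes, and retest the drugs there.
5. Read CD107a/b after 45 minutes, before reversible inhibition fades, and interferon-γ overnight.

If HLA-A2 drops, call the response chloroquine-sensitive and explain that processing and MHC-I availability cannot be separated. Assign a route for each LPS condition using drugs that spare HLA-A2 and viability. If both proteasome inhibitors block, confirm cytosolic processing by TAP blockade.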